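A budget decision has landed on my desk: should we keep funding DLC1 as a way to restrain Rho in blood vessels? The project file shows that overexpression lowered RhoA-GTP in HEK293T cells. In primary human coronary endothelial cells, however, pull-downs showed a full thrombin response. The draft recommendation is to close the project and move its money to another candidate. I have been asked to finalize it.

Closing the project would mean trusting a possible false negative. In primary endothelium, DLC1 can prevent Rho activation along the basal membrane with no drop in the whole-cell amount. The assay's success in HEK293T cells does not validate it for our coronary cultures.

Before signing, I will request total internal reflection fluorescence movies of those cultures carrying dT-2xrGBD. This reporter accumulates where native Rho is active, and the shallow illumination picks out the basal pool. We need GFP, wild-type DLC1 and catalytically dead DLC1 groups, sampled every 10 seconds from 3 minutes before thrombin to 12 minutes after. My decision number will be each cell's background-corrected footprint intensity at 2 minutes divided by its baseline mean. Evidence for the effect size is sparse, so I will fund a pilot followed by at least three independent runs.

If only wild type suppresses recruitment, and shape changes do not explain it, the stated reason for closure disappears. If all three groups respond alike in an adequately sized experiment, I will have much better grounds for moving the money.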